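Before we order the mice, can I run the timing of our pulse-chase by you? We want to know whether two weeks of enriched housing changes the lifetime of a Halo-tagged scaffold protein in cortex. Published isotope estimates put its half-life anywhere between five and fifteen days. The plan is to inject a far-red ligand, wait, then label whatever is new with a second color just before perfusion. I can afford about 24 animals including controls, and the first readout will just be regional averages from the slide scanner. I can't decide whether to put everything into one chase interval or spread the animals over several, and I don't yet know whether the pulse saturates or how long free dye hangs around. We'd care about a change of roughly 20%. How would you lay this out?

I'd spend six mice on a pilot, then use nine per housing group at one ten-day chase. That interval is informative across your half-life range, whereas several mainly help test the decay's shape.

Use two pilot mice to check saturation by chasing within hours, two to check lingering dye by testing whether next-day brain extracts label purified HaloTag, and two to check day-ten signal.

Pulse on day four of enrichment and perfuse on day fourteen, or pulse on day fourteen and continue enrichment if you want the adapted state. Calculate lifetime from pulse over total signal, calibrating the dyes' relative brightness and checking that total protein stays steady.

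Nine per group detects 20% only if lifetime varies between animals by about 14% or less. Use at least three cages per group.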